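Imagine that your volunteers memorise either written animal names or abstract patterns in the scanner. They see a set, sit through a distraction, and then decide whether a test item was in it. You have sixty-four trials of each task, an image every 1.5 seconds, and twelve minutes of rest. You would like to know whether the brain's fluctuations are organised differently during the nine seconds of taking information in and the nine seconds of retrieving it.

These recordings arise as brief mental events pass, one after another, through a sluggish blood response. Each phase gives you just six samples, far too few for a scaling exponent. So you cut six samples from every encoding onset and join them in trial order, making 384 points per region. You do the same for retrieval, in each task.

Now, here is what I most want you to remember. That operation generally pushes the Hurst exponent up. An intact task run may lie well below rest, yet once both are segmented, most of the gap can vanish. If you compare encoding with the whole run, you may credit memory for what your scissors did. Perhaps cutting disturbs the trial rhythm, or perhaps the shorter fitting range emphasises vascular smoothness. Those explanations remain untested.

So give rest the scissors too. Break it into six-sample pieces, shuffle them, and join sixty-four.

Then apply detrended fluctuation analysis to every series. Subtract its mean and accumulate it. Split that profile into windows of width s, remove a quadratic from each, and call the root-mean-square leftover F(s). Average those curves across sessions, keeping regions and conditions apart. Your H is the log-log slope, over small scales where all the curves are straight.

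Compare encoding with retrieval, names with patterns, and each with segmented rest. Do it region by region, because visual and motor areas can differ substantially while global means barely move.

How do you check it? Randomise individual samples and expect roughly 0.5, though randomising whole pieces can leave H high. Look for a spectral exponent near 2H − 1, remembering that nonstationarity can spoil the agreement. You might also try two unproven controls, fitting intact runs at your chosen scales and cutting rest with your trial timing.

Finally, measure the rise yourself, since heavily engaged regions may escape it. Your segments can also include some distraction. What you have is a comparative index of short-scale structure, which cannot prove long-range memory within nine seconds.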